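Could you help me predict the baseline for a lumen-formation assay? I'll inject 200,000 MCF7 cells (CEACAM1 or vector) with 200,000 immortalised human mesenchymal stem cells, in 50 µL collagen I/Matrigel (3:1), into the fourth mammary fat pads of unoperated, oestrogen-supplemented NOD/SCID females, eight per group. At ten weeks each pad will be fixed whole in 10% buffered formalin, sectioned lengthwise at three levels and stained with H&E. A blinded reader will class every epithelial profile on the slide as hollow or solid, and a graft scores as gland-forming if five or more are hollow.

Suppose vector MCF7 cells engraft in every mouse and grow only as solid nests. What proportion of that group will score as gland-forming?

Let's draw what lands on the slide. We have a lengthwise slice of the whole fourth fat pad, with solid MCF7 nests at the injection site. Because these females are unoperated, the pad also holds the mouse's own mammary ductal tree, which runs through nearly all of it in an adult. NOD/SCID mice have these ducts too, and ten weeks of oestrogen will tend to widen them and encourage budding.

Each duct cut across or obliquely appears as epithelium around a lumen. Our reader must classify every epithelial profile on the slide, so those ducts count as hollow. A pathologist might recognise many as host tissue by their small nuclei and myoepithelial layer, but the rule doesn't exclude them, and H&E cannot establish species reliably.

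Now we set the likely count against the threshold. We need only five hollow profiles across three levels, while one lengthwise section of an intact gland should show roughly tens. Could the tumour displace them all? A large one might overrun much of the pad, but ducts should persist at its margins, at the ends of the pad and trapped between nests. We would need almost complete replacement to get below five.

So we should expect essentially 100% of the vector group, most likely eight of eight, to score as gland-forming even though no MCF7 cell has formed a lumen. That leaves no room to detect a CEACAM1 effect. We should identify the graft epithelium with a validated human-specific keratin stain, or a human nuclear marker plus keratin, since the mesenchymal cells are human too. We then count only lumens lined by human epithelium, preferably as a fraction of all human epithelial profiles. Clearing the pads at about three weeks of age would also remove most of the background. With human-only scoring, the vector baseline under your assumption should be zero of eight.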